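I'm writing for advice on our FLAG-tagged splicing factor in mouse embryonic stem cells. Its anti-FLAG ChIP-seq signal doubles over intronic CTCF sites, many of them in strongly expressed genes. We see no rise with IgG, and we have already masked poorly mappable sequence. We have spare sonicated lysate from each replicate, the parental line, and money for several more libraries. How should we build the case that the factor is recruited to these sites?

Spend the money first on input from that lysate, sequenced about as deeply as the ChIP. CTCF sites can give up two or three times more DNA than their surroundings with no antibody involved, which could explain your whole doubling. Masking leaves that bias intact, and IgG often has too few reads to expose it.

Put input and ChIP through one pipeline. Remove duplicates within replicates, pool them, and assign each read to its midpoint. For every CTCF site, choose an unbound position in that transcript at the same distance from the equivalent splice site. These controls need input too, since their chromatin may differ.

Next, draw four summed profiles, showing ChIP and input at both site classes. Use broader bins wherever input is thin. Plot ChIP/input for each class and calculate

R = (CTCF-site ChIP/CTCF-site input)/(control ChIP/control input).

Evaluate each bin's four counts with Fisher's exact test. Test the peak's shape similarly, comparing the center with two flanks that are each half its width. To calibrate, keep permuting the site labels, with each site's ChIP and input traveling together, until the share of bins below P = 0.01 is stable. Lower the threshold if that share is clearly above 1%. Also verify that a known target of your factor, if you have one, remains enriched.

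Should R sit near one, you have no detectable average enrichment beyond input, although binding at a handful of sites remains possible.

Should it exceed one, inspect the input curve, because a sagging denominator can manufacture a peak. Then use your remaining libraries for anti-FLAG ChIP and input from the untagged parental line. Strongly expressed genes and active promoters can appear enriched without any target present, and IgG cannot reliably exclude that. Claim occupancy only if the enrichment disappears in untagged cells or an independent assay confirms binding.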